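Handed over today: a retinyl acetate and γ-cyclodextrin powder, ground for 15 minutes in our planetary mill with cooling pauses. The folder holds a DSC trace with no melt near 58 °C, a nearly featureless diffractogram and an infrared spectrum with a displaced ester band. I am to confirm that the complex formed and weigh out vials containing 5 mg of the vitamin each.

First I need to know how much vitamin survived. It is fragile and melts easily, and pauses cannot prevent heat and shear where the balls strike. A badly degraded powder could give all three signals. I will extract several portions for HPLC, with an unground blend to check extraction. Each vial then gets 5 mg divided by the measured mass fraction of intact vitamin. If much is missing, and neither longer extraction nor rinsing the bowl and balls finds it, I will try freeze-drying or spray-drying and assay again.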